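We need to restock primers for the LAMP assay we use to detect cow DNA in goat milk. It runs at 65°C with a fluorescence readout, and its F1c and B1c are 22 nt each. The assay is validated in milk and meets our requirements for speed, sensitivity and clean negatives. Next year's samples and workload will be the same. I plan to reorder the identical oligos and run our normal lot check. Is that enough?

Yes. When a LAMP set is too slow or prone to background, it is worth taking bases off the 5′ ends of both F1c and B1c and screening several lengths. Yours already does everything you require in the matrix you test, so there is no shortfall to correct. Altering the stems would mean revalidation and could make performance worse.

1. Order the same sequences at the same purification grade, early enough to overlap with your current stock.

2. Resuspend and aliquot them in the clean area, away from amplified material, and make the primer mix at the validated concentrations.

3. Run old and new lots together with one batch of master mix. Include replicate strong positives, positives near your reporting limit, pure goat milk extracts and no-template controls.

4. Apply your existing acceptance limits for timing, detection and background. If only the new lot fails, check its concentration and preparation, and replace it if necessary.

Once the new lot passes, record it and put it into service with the protocol unchanged.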